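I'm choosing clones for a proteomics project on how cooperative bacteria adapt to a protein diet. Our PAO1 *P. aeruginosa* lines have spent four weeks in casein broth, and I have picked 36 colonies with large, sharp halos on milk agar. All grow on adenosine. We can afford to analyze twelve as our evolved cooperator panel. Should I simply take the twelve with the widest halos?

Screen them further first, because your panel could contain cheaters. An rpoS mutant makes a normal halo and uses adenosine, but leaves production of the secreted aminopeptidase PaAP to others. As much as a quarter of a casein-adapted population can be of this kind.

1. Streak all 36 on ammonium-free M9 plates with 0.5% sodium pyruvate, supplying nitrogen only as 0.5% N-acetyl-L-glutamate. Run wild-type and rpoS controls. Exclude clones growing barely or not at all after 24 hours at 37°C.
2. Inoculate the remainder into the liquid version at OD600 0.05, since partial mutants sometimes slip through on agar. Keep those resembling wild type at 18 hours, which means an OD above about 1.
3. Sequence rpoS, lasR and psdR in your finalists. The last often mutates to improve peptide uptake and does not disqualify a clone.
4. Confirm by viable counts that each grows well alone on casein over 24 hours.

Keep that final check even when everything looks right. The nitrogen test is indirect and has had little independent validation.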